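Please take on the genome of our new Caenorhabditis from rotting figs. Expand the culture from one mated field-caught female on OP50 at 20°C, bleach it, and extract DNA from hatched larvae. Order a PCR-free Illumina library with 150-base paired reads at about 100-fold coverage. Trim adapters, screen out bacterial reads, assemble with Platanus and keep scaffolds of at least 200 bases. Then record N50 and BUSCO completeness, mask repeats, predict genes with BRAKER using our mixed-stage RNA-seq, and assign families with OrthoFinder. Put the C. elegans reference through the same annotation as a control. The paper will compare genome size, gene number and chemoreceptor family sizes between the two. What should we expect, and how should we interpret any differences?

A mated wild female probably means an outcrossing species, so my culture starts with four haplotypes, or more if she mated repeatedly. Expansion will retain much of that variation, and the pooled larvae will carry it into the library. Platanus should merge similar alleles, but outcrossing Caenorhabditis can be extremely diverse, and the most divergent alleles may emerge as separate scaffolds. A 200-base cutoff keeps them, BRAKER calls genes on the longer ones, and OrthoFinder then presents those alleles as paralogs.

The risk is an apparently larger genome with more genes and expanded chemoreceptor families, which is exactly what the paper would report. I think some inflation is likely, though I cannot predict how much. A truly larger genome is also plausible beside selfing C. elegans, making the artifact easy to believe. Low BUSCO duplication would not clear it, because conserved genes may merge properly while variable chemoreceptors split.

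Bacterial sequence is a smaller concern after bleaching and read screening, and PCR-free coverage at 100-fold should be ample. Reannotating C. elegans helps control for gene prediction, but that finished, inbred reference never faces my assembly problems. Those include the opposite error, in which nearly identical tandem copies collapse into one. Inbreeding would cost months and might kill the line while leaving stubborn regions heterozygous.

I will proceed, but map the reads back and correct for depth before comparing anything. Relative to well-assembled single-copy genes, true duplicates should each have full depth, split alleles should sum to it, and collapsed copies should exceed it. With several founder haplotypes, I cannot just look for half depth. I will count matching copies whose depths sum to one locus only once, and estimate genome size from total nematode bases divided by single-copy depth. Only differences that survive this correction will be interpreted as biology, with ambiguous families reported as ranges.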